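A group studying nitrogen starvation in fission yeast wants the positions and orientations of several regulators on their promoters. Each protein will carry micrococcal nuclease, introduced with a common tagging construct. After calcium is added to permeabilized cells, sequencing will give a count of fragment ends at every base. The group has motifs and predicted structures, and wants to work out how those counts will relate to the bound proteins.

A fragment end arises when active nuclease touches accessible DNA. Let d be the distance from the tagged terminus to a cleavable bond, and R the combined reach of linker, flexible tail and enzyme. Cutting from the bound position requires d ≤ R.

Reducing R below the smallest d therefore removes the signal. If a long tail dominates R, trimming the linker changes little. A common construct consequently needs slack, so choose about 33 hydrophilic residues, including 3×FLAG, over eight.

One-sided cutting requires one flank to be easier to reach. That depends on the anchor point, so tag the terminus held nearest DNA, and consider the other if cuts are symmetric.

Counts also accumulate with time, allowing rare encounters to become peaks. Hence call sites and direction at about 30 seconds, and verify late, poor-motif peaks independently.

To remove depth and background, calculate ends × genome size / mapped fragments, minus the same quantity for free nuclear nuclease. Average across strand-aligned 100 bp windows at strong motifs (p < 0.001).

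This geometric model is unproven, and its default comes from budding yeast. Check enrichment at known sites first.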